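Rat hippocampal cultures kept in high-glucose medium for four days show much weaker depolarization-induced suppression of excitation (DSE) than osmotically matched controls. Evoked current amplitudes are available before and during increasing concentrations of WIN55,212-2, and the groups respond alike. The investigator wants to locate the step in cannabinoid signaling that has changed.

DSE requires 2-AG to be made, reach CB1, and suppress release. The receptor's signal scales roughly as functional receptors × occupancy × agonist efficacy, but the resulting inhibition saturates. High-efficacy WIN can thus reach the ceiling with much of the function gone, whereas a partial agonist falls further short. Pure receptor loss should still shift WIN rightward. Yet even its EC50 can stay put, so ligand-specific coupling may also matter.

It follows that two probes are needed. Bypass synthesis with 2-AG at approximately 0.1–10 µM, and lower the efficacy term with THC at approximately 0.01–1 µM. Use sister cultures and 0.1 Hz stimulation, since quicker pacing undermines partial agonists. Fit logistic curves to 100 × (1 − drug amplitude/baseline amplitude), then compare midpoints and plateaus.

Diminished responses to both implicate CB1 signaling, particularly if the submaximal 2-AG deficit remains when 1 µM JZL184 blocks degradation. Unchanged responses implicate supply.

Receptor reserve is an inferred explanation, and experience differs between labs, so test the prediction by including WIN in the same sessions.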